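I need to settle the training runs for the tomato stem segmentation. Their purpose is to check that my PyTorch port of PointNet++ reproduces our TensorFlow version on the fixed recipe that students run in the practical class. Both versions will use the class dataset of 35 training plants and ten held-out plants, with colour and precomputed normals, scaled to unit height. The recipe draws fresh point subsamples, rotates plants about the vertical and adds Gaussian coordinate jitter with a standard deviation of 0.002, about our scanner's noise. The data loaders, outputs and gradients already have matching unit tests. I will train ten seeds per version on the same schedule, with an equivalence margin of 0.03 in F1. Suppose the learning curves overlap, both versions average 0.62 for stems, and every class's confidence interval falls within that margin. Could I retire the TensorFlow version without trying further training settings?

A stem F1 of 0.62 leaves plenty of room for improvement, but what I have to establish is whether students get the same behaviour from either version. The score matters to that only if something is holding both models down so firmly that a faulty port could hide behind it.

Could the recipe be erasing the stems? Jitter of 0.002 amounts to two millimetres on a plant a metre tall, which may blur the thinnest branches, but it is comparable to the scanner's own noise and leaves colour and the precomputed normals available. Rotation about the vertical preserves the plant's upright structure, and fresh subsampling avoids losing the same points every time. Nothing there should destroy the task. Nor does 0.62 look like a model that has collapsed into calling everything leaf, which would score zero for stems. There is room for a defective version to do worse.

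Similar final scores could also conceal different computations, but I have more than final scores. The unit tests match the loaders, outputs and gradients. Differences they might miss, such as initialisation, optimiser defaults or batch normalisation momentum, get their chance to matter during full training. Overlapping curves across ten seeds per version, with the interval for every class's difference inside 0.03, tell me that any such effects are acceptably small. Noisy runs would have widened those intervals and made equivalence harder to show.

Ten held-out plants would be thin evidence for performance on tomatoes in general, but these are the very plants the class will use. Likewise, the versions might diverge at another learning rate or with other augmentation, but the students run this fixed recipe. Trying more settings would spend time on conditions outside the practical, and improving the stem score is a separate project.

Given those results, I would be confident that the port reproduces the original for this class. I would retire the TensorFlow version without further training runs.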